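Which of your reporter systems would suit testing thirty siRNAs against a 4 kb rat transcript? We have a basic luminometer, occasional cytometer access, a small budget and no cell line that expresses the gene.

I don't supply reporters myself, but I'd choose a dual-luciferase 3' UTR reporter such as psiCHECK-2 in HEK293T cells. It suits your luminometer, carries its own normaliser and needs no endogenous expression.

- Clone the target behind the Renilla stop codon as separate overlapping pieces of about 400–650 bp, skipping regions without sites to save cloning. Long inserts behind GFP can understate knockdown, especially at distant sites. That is less certain for luciferase, so check that siRNAs in the overlaps score alike on both pieces. Amplify the pieces from rat tissue cDNA, or have them synthesised.
- In 96-well plates, start with 10–20 ng of reporter and 10 nM siRNA per well, in triplicate, and read at 24–48 hours.
- Include a non-targeting siRNA for every fragment and a Renilla siRNA as a positive control. Express each Renilla/firefly ratio relative to its own fragment's control.
- Retest the best six at 1 and 0.1 nM, because good siRNAs often look alike at 10 nM.

You don't need injectors if you use a glow-type reagent. Reagent is the main running cost, and half volumes usually give ample signal.

A GFP-target reporter with an RFP control is cheaper per well, and is the better choice if you already have the plasmids and can run everything in one or two cytometer sessions. Either way, confirm the best two or three on the endogenous transcript once you have primary rat cells or tissue.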